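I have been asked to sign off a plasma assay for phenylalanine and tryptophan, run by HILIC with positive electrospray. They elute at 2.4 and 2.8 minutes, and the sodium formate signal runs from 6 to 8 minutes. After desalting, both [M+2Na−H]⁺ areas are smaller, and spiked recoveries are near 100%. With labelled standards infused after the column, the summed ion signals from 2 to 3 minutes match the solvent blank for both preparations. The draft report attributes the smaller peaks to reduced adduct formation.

Before signing, I should consider whether anything besides adduct formation could be moving these areas. They depend on recovery, ionization efficiency and the fraction of ions carrying sodium. Efficiency becomes a complication when polar amino acids elute in or behind the sodium band. There, desalting can relieve so much suppression that an adduct peak grows even as its share falls.

My two compounds are off the column more than three minutes before that band begins. The infusion traces also match the blank in their window with either preparation, so there was no suppression to relieve, and the cartridge has not introduced any. Recovery is essentially complete, which rules out loss of analyte as the reason for the smaller peaks.

That leaves the adduct fraction, and the report's plain reading is right. I will tabulate the absolute areas before and after desalting, state that less disodium adduct forms for these two amino acids, and complete the usual calibration review. I see no need for further experiments on this point before I sign.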